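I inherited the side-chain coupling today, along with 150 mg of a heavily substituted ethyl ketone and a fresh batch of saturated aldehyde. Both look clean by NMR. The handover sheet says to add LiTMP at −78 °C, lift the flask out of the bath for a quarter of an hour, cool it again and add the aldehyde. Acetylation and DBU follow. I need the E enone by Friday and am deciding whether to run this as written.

That spell outside the bath worries me. A small flask could easily pass −30 °C, which can mean about 3:1 E/Z at the end. I cannot rely on recooling or DBU to erase that history. After 30 minutes at −78 °C, I will allow 20 minutes at no more than −50 °C by internal probe, then recool for the aldehyde. Precedent covers few ketones, so I will first take a small portion through elimination and integrate the crude β-vinyl signals, expecting E downfield.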